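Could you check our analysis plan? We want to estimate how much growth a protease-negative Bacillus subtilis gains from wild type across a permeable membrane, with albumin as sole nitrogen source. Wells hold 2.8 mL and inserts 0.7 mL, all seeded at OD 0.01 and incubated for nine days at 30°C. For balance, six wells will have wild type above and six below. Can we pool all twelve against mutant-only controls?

Exchanging two populations between unequal spaces changes their proportions, and one of yours feeds the other. Whenever growth rests on a communal digestive enzyme, that proportion can decide whether anything grows. Too many non-contributors probably leave the secreting cells short of the nutrients they need to reproduce.

With wild type below, mutants are 20% of your cells, and with wild type above, they are 80%. In Bacillus on albumin, the first can give robust growth of both strains and the second no measurable growth of either. Pooling could average rescue with collapse, producing a modest, noisy benefit that describes none of your wells.

Analyse the orientations as separate treatments, each against mutant-only controls in the matching compartment. Label each with its starting mutant fraction, calculated as mutant density times volume, divided by the total cells on both sides.

Those groups will still differ in position as well as ratio. Nor is collapse assured, since the picture across labs is mixed, and some microbes do as well or better in mixtures, given time. So add a series with wild type always below, adjusting densities to 20%, 50% and 80% mutant at two albumin concentrations. Extend incubation wherever growth continues, and analyse plateau yield against starting fraction.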